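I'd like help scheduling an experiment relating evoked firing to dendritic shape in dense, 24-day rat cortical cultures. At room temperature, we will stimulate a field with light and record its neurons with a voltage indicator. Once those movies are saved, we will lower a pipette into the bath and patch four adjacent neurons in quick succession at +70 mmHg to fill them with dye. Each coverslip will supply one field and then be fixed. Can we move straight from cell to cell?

Yes, you can. Spacing matters when threshold or evoked firing is measured soon after a nearby seal. In cultures like yours, pressurized approach and indentation trigger a calcium plateau that temporarily raises excitability in roughly a third of neighbors, and such measurements need a 10-minute delay. All your firing data will be on disk before a pipette enters the bath, and no coverslip is recorded again. The patching cannot alter those data.

I would organize the work this way:

1. Take a reference image so that you can match each filled neuron to its optical trace.
2. Run the same series of light intensities on every field and save the movies.
3. Patch the first neuron, let it fill for your usual time, and withdraw slowly to preserve the soma.
4. Continue directly to the other three, then fix the coverslip.
5. Reconstruct the dendrites and relate their length and branching to spike counts, grouping cells by coverslip in the analysis.

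Keep your +70 mmHg approach, and start each new cell as soon as the previous fill is finished.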